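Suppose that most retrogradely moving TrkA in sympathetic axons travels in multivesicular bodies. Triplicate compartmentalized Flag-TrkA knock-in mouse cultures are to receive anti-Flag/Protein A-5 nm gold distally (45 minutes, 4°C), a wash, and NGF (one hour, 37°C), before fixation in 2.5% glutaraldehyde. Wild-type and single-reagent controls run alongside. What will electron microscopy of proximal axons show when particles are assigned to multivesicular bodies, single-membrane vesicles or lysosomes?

If this experiment misled despite clean controls, the likeliest blind spot would be the label itself. Wild-type and single-reagent cultures establish that gold marks Flag-TrkA, but cannot show that labelled receptor travels normally. Antibody and Protein A-gold could cluster receptors, disturb signalling or favour degradative sorting.

To change the answer, however, the label would have to reroute a large share of receptors out of their usual carrier. The gold is small, the antibody binds an extracellular tag, and the cytoplasmic signalling domain remains free. Gold reaching proximal axons has also completed internalisation and long-range transport. Diversion to lysosomes should be limited within an hour, particularly since mature lysosomes are concentrated in cell bodies. Comparing transport with and without NGF would test for label-driven uptake, but wholesale diversion is unlikely.

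Sectioning could also make a grazed multivesicular body resemble a single-membrane vesicle. That should affect a minority of profiles, and adjacent sections can resolve them.

Most proximal axon gold should therefore lie in multivesicular bodies, on their limiting membranes and intraluminal vesicles, with a smaller share in single-membrane vesicles and little in lysosomes. Labelling may be sparse at one hour, while control axons should contain essentially none.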